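In automated lipid extraction for LC-MS, where a needle repeatedly pierces glass vials that are vortexed with methyl tert-butyl ether (MTBE), PTFE/silicone septa contaminate the extracts with intense polysiloxane peaks. These septa look like the natural choice, because they reseal and present an inert face. But the PTFE facing does not keep the extract clean, and carefully keeping solvents away from plastics does not prevent the problem.

The silicone-backed septum is the main source. Repeated punctures fracture the facing and expose the silicone, although the evidence for this is only descriptive. One possible explanation for the peaks is that MTBE washes this exposed silicone during vortexing. Siloxanes might instead escape from the septum's edges or travel on the needle. Removing the silicone helps either way.

Use plain PTFE discs with no backing. Expect polysiloxane peaks more than 100-fold lower than with PTFE/silicone. PTFE/red rubber buys only about a tenfold reduction.

Change the needle along with the cap. A standard blunt needle (point style 3) occasionally cores the discs, clogging the syringe or dropping debris into the sample. A narrower conical needle with a bottom port clogs less, but still does so occasionally. Fit a conical side-port needle (point style 5), which works consistently, although the evidence on needles is only qualitative.

Plain discs do not reseal. They are workable for quantitative extraction with waiting vials held at 4°C and labeled internal standards added beforehand, but don't count on them to prevent evaporation. Ratios to internal standards can hide solvent loss, so weigh a pierced vial of solvent across your longest wait. If the loss matters, first try shortening the wait.

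The contamination and its remedy are established for one robot using MTBE, methanol and water in 2 mL glass vials. It isn't established whether other solvents, pre-slit septa or singly pierced injection vials behave the same way, so check those rather than assuming that they are clean. Nor is it established how much the polysiloxanes affect lipid signals or identifications.

Whatever your setup, run blanks through the whole procedure, including every puncture and vortex step, with both your current closure and plain PTFE discs. Compare the polysiloxane series, whose members are 74.019 Da apart. If both are low, keep your closure. If both are high, look at the solvents, other vials and the LC system. If the discs lower the peaks sharply, switch to them and fit the side-port needle.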